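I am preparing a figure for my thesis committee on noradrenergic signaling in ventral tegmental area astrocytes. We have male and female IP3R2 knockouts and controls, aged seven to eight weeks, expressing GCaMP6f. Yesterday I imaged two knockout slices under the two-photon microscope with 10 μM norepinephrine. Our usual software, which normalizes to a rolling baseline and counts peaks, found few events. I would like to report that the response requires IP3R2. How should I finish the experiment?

Reporting that now could mistake a smaller response for an absent one. A rolling baseline absorbs sustained rises, and peak counting misses them. Around nine in ten knockout somata may still respond, holding a plateau about a third as high as wild-type oscillations. The evidence for this is narrow, so look for it in your raw traces.

You also have not shown that your controls respond. Your dose can drive nearly all wild-type somata, but labs differ without a known explanation, and four times that dose may produce nothing evident.

1. Image controls first, with 10 μM norepinephrine in TTX. If they are flat, try hippocampal astrocytes as a positive control and postpone any genotype claim. Do not judge slices by ATP, which can be a weak stimulus here.
2. Outline SR101-positive, GCaMP6f-expressing somata at 820 nm so that activity cannot influence selection.
3. Collect three baselines and three minutes of drug application at 920 nm.
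4. Replace the rolling baseline with a fixed pre-drug F0, and calculate (F − F0)/F0. Reprocess yesterday's files too.
5. Start a one-minute analysis window when the whole-field signal climbs two standard deviations above its baseline mean. Score a soma as responding when it climbs four above its own.
6. Plot maximum amplitude and area under the curve by genotype, beside example traces showing shape. Drop the peak counts.
7. Probe the source by washing out and repeating norepinephrine with a blocker, comparing the second-to-first ratio with that of unblocked slices. Expect 10 μM prazosin to remove most of the control response. In knockouts, either 100 μM 2-APB or 50 μM cyclopiazonic acid, the latter started straight after the first application, should abolish it. Confirm that 25 μM BTP-2 does not, since 2-APB also inhibits store-operated entry.

That drug profile would suggest that other IP3 receptors contribute, although it would not prove it.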